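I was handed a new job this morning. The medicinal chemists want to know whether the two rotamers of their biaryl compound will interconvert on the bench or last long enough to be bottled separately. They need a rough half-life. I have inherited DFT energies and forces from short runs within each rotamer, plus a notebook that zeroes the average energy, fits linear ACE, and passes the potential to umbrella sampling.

Neither run visits the barrier, and the half-life depends exponentially on its height. Zeroing the average makes loose atoms as stable as the compound, so ACE might invent a hollow there despite slightly better test errors.

I'll calculate each element's isolated atom at the same DFT level and in its ground spin state, pin the one-body terms there, and refit forces and total-minus-atomic energies without recentering or an intercept. That fix is only lightly tested and doesn't guarantee the height, so I'll check the crossing with DFT before reporting any lifetime.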